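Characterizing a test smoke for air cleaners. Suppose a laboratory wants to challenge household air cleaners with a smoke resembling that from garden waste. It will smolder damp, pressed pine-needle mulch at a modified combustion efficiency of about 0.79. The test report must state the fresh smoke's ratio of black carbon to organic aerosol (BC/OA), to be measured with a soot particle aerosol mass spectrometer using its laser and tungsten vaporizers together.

Most analysts would begin by adding every carbon cluster ion, assuming that the large ones contribute little. That works for mainly flaming smoke, at efficiencies of 0.90–0.94. With damp, compacted pine litter, however, about 90% of the apparent BC lies at C₅⁺ and beyond, and the smoke looks sootier than thermal-optical analysis finds it. Laser charring of organics is the leading explanation, although overlapping organic ions could also be responsible.

The remedy is the same in either case. Calculate BC from C₁⁺ through C₄⁺, at m/z 12, 24, 36 and 48, and divide by OA. This brings the ratio into line with thermal-optical values.

Other mulches or laser settings may behave differently, so draw the same smoke through a quartz filter. Analyze it by NIOSH-870, correct for adsorbed vapor, and take elemental carbon as BC and 1.8 times organic carbon as OA. Expect a ratio close to zero.

A full sum that already matches can stay, and the filter value takes over if both sums fail. When only the shorter sum matches, put that ratio in the test report.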